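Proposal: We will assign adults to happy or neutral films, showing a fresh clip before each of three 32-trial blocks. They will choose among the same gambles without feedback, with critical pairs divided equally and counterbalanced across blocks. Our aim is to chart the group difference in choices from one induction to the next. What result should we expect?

Review: Repeating a treatment raises the question of whether it keeps its force. A drug that blocks acidification inside cells can sharply cut virus yield when added mid-replication, yet leave it normal when present throughout, possibly because the cells compensate. Mood clips can likewise lose their hold on choices while still moving ratings, which is why critical trials usually belong in the first block.

That decline misleads when a pooled average is taken for the initial effect. Your aim, however, is the time course itself, and measuring it requires comparable trials in every block.

Keep the even division. Expect the largest difference first and smaller ones afterwards, perhaps roughly halving each time, though that figure is only a guide. Fit group, block and their interaction, and report the resulting curve as your answer.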